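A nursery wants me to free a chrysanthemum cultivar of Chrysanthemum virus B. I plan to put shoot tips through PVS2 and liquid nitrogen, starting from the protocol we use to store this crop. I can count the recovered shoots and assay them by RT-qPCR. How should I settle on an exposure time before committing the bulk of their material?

I should choose by the number of clean plants per tip frozen. Taking the time with the best regrowth is tempting, but regrowth does not tell me whether the virus has gone.

Potato shows why. There, virus S persists through freezing after ordinary or shortened exposures. Freezing after 135 minutes occasionally gives a clean plant, though the evidence is sparse and at least 95% of tips are lost. That benefit is not established for chrysanthemum or its viruses, so I must check before spending the nursery's stock. Our normal time may work perfectly well.

The better route in potato is pretreatment followed by freezing after 60 minutes in PVS2. The first choice is four weeks on 100 mg/L ribavirin, and the second is two weeks of 16-hour days at 40°C with 28°C nights. I would need to check both tolerance and clearance before relying on either here.

For a pilot, I can check these potato steps against our storage protocol:

1. I cut 1 mm apical tips and give them 0.3 M sucrose for 24 hours, followed by 0.7 M for 16 hours.
2. I apply PVS2 at 22°C for the assigned time, then freeze them on foil in liquid nitrogen for an hour.
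3. I rewarm them in 1.2 M sucrose brought to 40°C and leave them for 20 minutes at room temperature.
4. I rest them overnight on 0.6 M sucrose, then move them to recovery medium, keeping them dark for a week.
5. I count organized shoots, assay at three months, and reassay negatives after three months under glass.

If the normal time gives clean plants, I keep it. If only a harsher treatment does, I scale that up with ample spare tips. An empty small batch may just mean too few tips. I will multiply spare shoots and pilot our normal time, with and without ribavirin pretreatment, beside 135 minutes.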